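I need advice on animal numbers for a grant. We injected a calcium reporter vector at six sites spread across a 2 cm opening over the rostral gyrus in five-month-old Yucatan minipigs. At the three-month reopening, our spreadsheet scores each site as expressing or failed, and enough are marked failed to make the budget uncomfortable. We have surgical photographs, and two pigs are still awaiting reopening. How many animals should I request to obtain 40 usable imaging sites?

Find out whether the failed sites were actually in view before using that spreadsheet. In these young pigs, skull remodeling can bury the lateral cortex within three months while the medial cortex stays exposed. You could be budgeting extra animals to replace sites that expressed perfectly well.

1. Match the vessels in the photographs from both surgeries. Reclassify every site as visible and fluorescent, visible and dark, or unobserved. Losses concentrated laterally point toward bone coverage.

2. In the remaining pigs, image the medial sites first. Follow the vessels of each missing site to the rim, extend the hole laterally, resecure any protective disk, and check fluorescence. If the whole field is opaque, look for a membrane beneath the disk, remove it, and replace the disk.

3. Plan future injections in the medial half, spaced from front to back. This is the most important change. Leave objective clearance and avoid the sagittal sinus and its veins, even if fewer than six sites fit. For a fixed target, position the hole so that the target lies medially.

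4. Preserve the view. Slide a transparent silicone disk 5–10 mm under the dural edges, glue it to the dura, inject through it, and map the vessels. Line the hole with a separate polypropylene ring and close the skin over everything.

5. Calculate the number of pigs as 40 divided by the product of sites per pig and the usable fraction. Estimate that fraction from all your medial sites, counting losses from any cause. Round up, allow for losing whole animals, and remember that sites within one pig are not independent replicates.

Describe the estimate as provisional. Support for medial placement is qualitative, the fate of central sites is uncertain, and no margin in millimeters is known. Record distances from each site to the rim at both surgeries, and revise your layout accordingly.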